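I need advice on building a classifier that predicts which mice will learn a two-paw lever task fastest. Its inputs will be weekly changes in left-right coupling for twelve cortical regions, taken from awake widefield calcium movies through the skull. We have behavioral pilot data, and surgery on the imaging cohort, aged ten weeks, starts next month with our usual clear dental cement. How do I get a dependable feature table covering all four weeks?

Your table depends first on the windows. Dental cement and cyanoacrylate harden on their own schedule and tend to leave permanent blind patches. Each patch spoils a left-right pair, in different places in different mice, so your classifier could mistake surgical flaws for individual biology. Switch to the optical adhesive NOA61 under glass, which lets you correct flaws until you cure it with UV.

1. Clean and dry the skull without chemical clearing. Urea with detergent looks excellent initially but usually clouds within weeks, which could mimic changing coupling. EDTA brings no measurable improvement in visible vessels.
2. Glue on a plate encircling both hemispheres, keeping the field free of glue. Allow ten minutes so the adhesives cannot mix.
3. Put a little NOA61 in the middle. Flooding the well makes it climb the rim and lie unevenly.
4. Clear any bubbles and lower a coverslip 10 mm wide and 0.15 mm thick. Feed adhesive into the edge gaps, keeping the top clean.
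5. Search the whole field under magnification and remove every bubble. Spend your time here, because this is your last chance.
6. Cover the eyes and cure until solid, roughly two to five minutes at 310–330 nm. Try your lamp on a spare drop first, and limit exposure because curing produces heat.
7. Cap the window, cement around the plate, and leave it capped between sessions.

Support for this approach is limited to young adults over about a month, and other labs report mixed outcomes, so verify it from surgery day onward. Each week, calculate obscured area over window area. Separately, mask the rim and artifacts in a 530 nm image, apply Otsu thresholding, and record the percentage of vessel pixels.

Drop obscured pixels and their mirror partners before averaging regions. Mild clouding can begin after two weeks, so check that window quality alone does not predict learning.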